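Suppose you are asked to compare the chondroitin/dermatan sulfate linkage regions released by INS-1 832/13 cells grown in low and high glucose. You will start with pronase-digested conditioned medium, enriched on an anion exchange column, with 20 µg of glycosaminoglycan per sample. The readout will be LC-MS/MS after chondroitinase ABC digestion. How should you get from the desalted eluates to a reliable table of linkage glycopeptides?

Remove nucleic acids before adding the lyase. They can be present even in centrifuged, serum-free medium, and their charge carries them through enrichment with the glycosaminoglycans. In this material they can inhibit chondroitinase ABC, leaving mainly octasaccharide remnants where you expect hexasaccharides, even after overnight digestion. Allow about three hours for the cleanup.

1. Dissolve each 20 µg sample in 50 mM Tris-HCl, pH 8.0, with 1 mM CaCl2 and 2 mM MgCl2. Add 20 mU benzonase and hold at 37 °C for 2 hours. This cuts DNA and RNA into small pieces.

2. Inactivate the nuclease with heat, then spin at 500 × g for 2 minutes. Keep the supernatant, leaving any precipitate behind.

3. Wash it with water three times on a 10 kDa filter, spinning at 5000 × g for 5 minutes each time. The full procedure reduces oligonucleotide interference and restores digestion. Do not skip the heating or washing, as both may contribute. Short chains could be lost, so try a smaller cutoff if you need them.

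4. Digest the retained material with chondroitinase ABC. Use the same dose for both glucose conditions, since the extent of trimming probably depends on it.

5. Search for remnants of six to fourteen sugars, including sulfated and sialylated forms. Some longer remnants can persist after cleanup, and the software cannot report a mass it was never given. Match within 15 ppm and inspect the hits by hand.

6. Total the intensity for each remnant size in each sample. This helps you avoid reading uneven digestion as a response to glucose.

7. If long forms remain substantial or the signal is poor, test more or fresh lyase against a standard. Also look for hyaluronan, which may compete for the enzyme.

Once hexasaccharides carry about nine-tenths of the linkage signal and the chromatograms are clean, center the glucose comparison on them.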